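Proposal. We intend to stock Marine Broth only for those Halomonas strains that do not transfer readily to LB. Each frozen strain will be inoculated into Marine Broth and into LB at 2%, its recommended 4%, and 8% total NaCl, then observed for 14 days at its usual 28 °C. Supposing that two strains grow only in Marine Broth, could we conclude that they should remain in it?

Review. Rejecting a new medium can be premature when the test relies on a concentration inherited from the old one, because requirements may move with the recipe. Halomonas that fails in LB at its Marine Broth salt level often grows with more NaCl alone, and so gets assigned a special medium needlessly.

That mistake depends on leaving the other salt levels untried. Your two strains would already have failed at both 8% and 2%, as well as the matched level, with ample time and demonstrably live stocks. The ordinary conclusion would be sound. Record the conditions tested and keep both strains in Marine Broth, as proposed.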